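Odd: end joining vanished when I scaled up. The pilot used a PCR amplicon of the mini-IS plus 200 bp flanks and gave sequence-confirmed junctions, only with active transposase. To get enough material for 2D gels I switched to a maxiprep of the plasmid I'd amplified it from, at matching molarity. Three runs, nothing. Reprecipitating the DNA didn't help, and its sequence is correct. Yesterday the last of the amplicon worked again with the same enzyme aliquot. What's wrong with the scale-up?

Most likely it's the change of substrate rather than the scale. You went from linear, unmethylated DNA to supercoiled, methylated plasmid, and my first bet is the supercoiling. A copy-out transposase can join its ends on linear donor yet give nothing detectable on supercoiled plasmid, though this depends on the enzyme and needs checking for yours.

Cut the maxiprep once in the backbone before adding transposase, leaving both ends and their flanks intact. Clean it up and test it at pilot volume beside uncut plasmid and fresh amplicon. Also include an excised, purified fragment resembling the amplicon, and an amplicon plus maxiprep mixture.

If a single cut rescues joining, it's topology, and you can simply digest in bulk. If only the excised fragment works and the mixture fails, backbone DNA or residual RNA is probably soaking up protein. Matching molarity adds much more total DNA, and reprecipitation leaves RNA behind. Use the fragment, or treat with RNase, repurify and titrate the enzyme upward. If even the fragment fails while the mixture works, suspect Dam or Dcm methylation near the ends and regrow the plasmid in a strain lacking both.

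If cutting doesn't help, the surest route to your 2D gels is to scale up the PCR. A plate of 50 µl reactions should give roughly 100 µg, which you can pool and purify. With either substrate, check the joining yield by qPCR first, because a PCR-detectable product may need Southern blotting to be seen. Remember too that a bridged linear donor is a loop with two tails, so it will migrate differently from a plasmid figure-eight.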